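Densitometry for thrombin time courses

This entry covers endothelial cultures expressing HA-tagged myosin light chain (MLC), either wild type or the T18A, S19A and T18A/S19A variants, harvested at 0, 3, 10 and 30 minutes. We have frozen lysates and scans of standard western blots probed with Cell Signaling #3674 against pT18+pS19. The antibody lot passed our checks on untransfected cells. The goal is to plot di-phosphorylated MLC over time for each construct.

1. Do not plot #3674 intensity as di-phosphorylation across constructs. The antibody also reports T18-only phosphorylation of S19A, so wild type and S19A should give bands while T18A and T18A/S19A should not. Untransfected cells probably hide this because their mono-phosphorylated MLC mostly carries pS19.
2. Separate the frozen samples by phosphate number, which standard gels cannot do. Use 10% acrylamide containing 30 μM Phos-tag and 60 μM MnCl2.
3. Wash the gels in transfer buffer containing 2 mM EDTA for 30 minutes, then in plain transfer buffer for 15 minutes. Removing manganese improves transfer.
4. Probe duplicate membranes for total MLC and with #3674, including a vector control to identify endogenous bands. Against HA-tagged wild type, any S19A phospho-signal should occupy the middle of the three positions. Check this directly, as the behavior is documented only in porcine aortic cells.
5. Calculate the di-phosphorylated fraction as P2/(P0 + P1 + P2), using total-MLC densities for zero, one and two phosphates. This avoids relying on phospho-antibody specificity. S19A should score zero even when its #3674 band is obvious.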